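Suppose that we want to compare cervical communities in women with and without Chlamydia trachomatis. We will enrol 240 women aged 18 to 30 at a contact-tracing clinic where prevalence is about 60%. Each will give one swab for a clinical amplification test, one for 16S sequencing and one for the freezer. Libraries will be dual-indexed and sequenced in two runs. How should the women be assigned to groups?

Notice that the controls will be whoever remains once a common condition has been screened out. When cases are plentiful, even a small proportion overlooked makes up an appreciable part of that remainder. An excellent detection limit is no guarantee, since it applies only to material in the tube, and sparse or patchy infections probably escape some swabs.

With prevalence p, clinical sensitivity Se and specificity Sp, the infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking specificity as near perfect gives 7% here at 95% sensitivity, and 13% at 90%. Grouping by the diagnostic alone would therefore tend to blur the contrast between communities.

In such a cohort, chlamydial reads in test-negative women can mostly be missed infections, although the evidence is still slim. Make sure that the reference database can assign C. trachomatis, and search every library before fixing the groups. For each discordant woman, extract the frozen swab separately and run replicate chlamydial qPCR, including blanks and women negative by both methods. Assign confirmed cases to the infected group, keeping their original labels for a sensitivity analysis.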